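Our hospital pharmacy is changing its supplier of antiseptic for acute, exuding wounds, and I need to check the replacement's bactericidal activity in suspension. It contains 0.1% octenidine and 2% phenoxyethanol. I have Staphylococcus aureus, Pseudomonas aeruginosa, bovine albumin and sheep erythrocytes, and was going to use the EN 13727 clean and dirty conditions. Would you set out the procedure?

A rushed result could credit the contact time with killing that really happened afterward, because antiseptic carried into the dilutions keeps working. Validate your neutralizer first.

Your loads are fine. They mislead with dilute hypochlorite or hypochlorous acid, where albumin, erythrocytes and exudate peptides appear to consume chlorine very differently. Octenidine/phenoxyethanol does not rely on active chlorine, and load choice should make little difference, so proceed as planned.

1. Suspend each organism in standard diluent at 1.5–5 × 10^8 CFU/mL, and confirm by plating.
2. Prepare a clean stock of 3 g/L albumin and a dirty stock of 30 g/L albumin with 30 mL/L erythrocytes.
3. Run the standard controls to show that the test conditions and neutralizer are harmless and that neutralized product no longer kills. Each should recover at least half the cells added.
4. Mix 1 mL of load with 1 mL of suspension, and hold for two minutes at 20 °C.
5. Add 8 mL of antiseptic and start the timer. Set up the current supplier's product and a water control in the same way.
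6. At 1, 5 and 15 minutes, and at the labeled contact time if different, transfer 1 mL into 8 mL of neutralizer plus 1 mL of water. Leave it for the validated neutralization time.
7. Plate this mixture and its serial dilutions in duplicate, incubate at 37 °C, and count at 24 and 48 hours.
8. Calculate log10(N0/Na), where N0 is one tenth of the suspension count and Na is the survivor concentration corrected for all dilutions, including neutralization. Report counts below the counting limit as a minimum reduction.
9. Repeat on separate days, and compare each condition with the usual requirement of 5 log10.

Report the outcome as activity in suspension, which does not establish activity against biofilm.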